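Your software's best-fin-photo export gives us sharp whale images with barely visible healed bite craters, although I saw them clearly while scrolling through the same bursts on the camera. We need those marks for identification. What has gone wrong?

Most likely the export is choosing sharp, side-on fins, while shallow craters can show better as the whale angles toward or away from you, probably because shading reveals their depth. Open an exported image beside its original at 100% on the same screen.

1. If both lack craters, it's frame selection. Pick the frames showing them from the burst by hand, even if oblique, distant or missing the fin, and keep them alongside the best fin shot. Grade them on focus and contrast, scoring angle and fin visibility separately so they aren't rejected again.
2. If only the original shows them, resizing or compression is removing detail. Use the original or a full-size, maximum-quality copy.
3. If that exact frame shows them only on the camera, its preview is adding contrast. Raise local contrast on a copy, or use the camera maker's RAW converter.

Back up the complete bursts before formatting any cards, since the rejected frames may be your best identification photos.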